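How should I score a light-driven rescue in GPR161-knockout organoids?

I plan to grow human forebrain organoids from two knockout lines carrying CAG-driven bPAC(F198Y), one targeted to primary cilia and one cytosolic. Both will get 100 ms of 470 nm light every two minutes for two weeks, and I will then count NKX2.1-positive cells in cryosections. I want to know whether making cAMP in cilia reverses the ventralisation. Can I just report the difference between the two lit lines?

Each of your counts will reflect two opposing influences: GPR161 loss pushes progenitors towards ventral fate, and prolonged bPAC activation pushes them back. In these organoids that push comes from the cytosolic enzyme as well as the ciliary one. You would therefore be subtracting one dorsalising treatment from another, and a real rescue could come out near zero.

Split each line into lit and dark cultures instead. For each construct, subtract the NKX2.1-positive fraction in the light from its own fraction in the dark. That drop is its light response, and you should expect one in both lines.

Also grow the parental knockout without bPAC under the same pulses for the full two weeks. Light alone does not shift fate, so this is your negative control. A lower fraction in the lit cytosolic line than in the lit parent shows that the cytosolic construct is active.

If the ciliary line responds, report that ciliary bPAC is sufficient for rescue, without claiming that the cAMP has to originate there. Put the cytosolic line in your figure as a second treatment.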